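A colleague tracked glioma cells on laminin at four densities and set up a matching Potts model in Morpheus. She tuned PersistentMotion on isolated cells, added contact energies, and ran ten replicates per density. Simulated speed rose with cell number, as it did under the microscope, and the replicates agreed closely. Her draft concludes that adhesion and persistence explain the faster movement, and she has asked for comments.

Centroid tracks look much the same whether a simulated cell is whole or scattered among its neighbours. Her model permits scattering, which can let cells cross one another and gain speed in all ten replicates alike.

She should examine dense runs coloured by cell identity and tally disconnected cells, accounting for wrapped boundaries. Most importantly, she should redo all four densities with ConnectivityConstraint as the sole change, then recheck her isolated-cell calibration. Crowding may now slow the cells. If removing fragmentation removes the increase, the conclusion should be withdrawn.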